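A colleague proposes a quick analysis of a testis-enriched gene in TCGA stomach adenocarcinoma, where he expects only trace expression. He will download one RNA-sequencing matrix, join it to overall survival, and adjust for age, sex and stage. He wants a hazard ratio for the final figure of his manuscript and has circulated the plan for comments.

Standard TCGA pipelines can rank patients so differently on a weak gene that survival significance depends on the download. This is known for LHFPL5, though its generality is unsettled, and his plan would miss it here.

A reasonable amendment is to obtain both GDC STAR and legacy RSEM, committing to a primary source before seeing outcomes. He should standardize each in the same patients and fit identical Cox models. Unless the standardized values nearly coincide, the figure should show both hazard ratios and 95% intervals, alongside the Spearman correlation and the fraction switching sides of the median.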